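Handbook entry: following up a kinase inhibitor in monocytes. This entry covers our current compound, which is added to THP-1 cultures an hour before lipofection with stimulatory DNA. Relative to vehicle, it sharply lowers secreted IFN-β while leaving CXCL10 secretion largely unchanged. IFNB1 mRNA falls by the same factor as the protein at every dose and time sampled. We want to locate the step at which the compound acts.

When interferon protein falls but its mRNA holds, translation must be measured directly, because CXCL10 can keep being secreted through a global shutdown. Here the mRNA falls in step with the protein. The output per transcript is unchanged, so follow the usual procedure for reduced induction.

1. Repeat the dose series with vehicle and unstimulated controls, and include a routine viability assay. This identifies a concentration suitable for signalling work.
2. Confirm that the qPCR reference genes are stable, since a drifting reference distorts fold changes.
3. Immunoblot for phosphorylated and total STING, TBK1 and IRF3 over the first few hours. The earliest signal lost points to the affected step.
4. Examine IRF3 entry into the nucleus, because phosphorylation alone does not show that it reaches its genes.
5. If signalling is intact, measure newly made IFNB1 RNA and its decay. This separates reduced transcription from faster turnover.

Report the effect as a reduction in IFNB1 mRNA, with the step that these experiments support.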